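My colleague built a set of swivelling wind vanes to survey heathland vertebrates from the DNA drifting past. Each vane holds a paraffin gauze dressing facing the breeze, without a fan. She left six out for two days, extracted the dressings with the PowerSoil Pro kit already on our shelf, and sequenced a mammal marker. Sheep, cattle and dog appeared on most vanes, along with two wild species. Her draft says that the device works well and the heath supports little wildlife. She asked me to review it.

Accepting this draft would blame the heath for a short list that may come from the workflow. Weak workflows can detect domestic animals as readily as good ones, so the sheep do not demonstrate sensitivity to wildlife.

Turning a collector into the wind does not change the need to recover amplifiable DNA from it. Even with a favourable kit, paraffin gauze may yield only about half the taxa obtainable from dry cotton with DNeasy Blood & Tissue. Bead-beating kits such as PowerSoil Pro are also a poor starting choice. She should change the fabric and kit together, because cotton loses much of its advantage with other kits. I recommended this repeat.

1. Fit more than twelve decontaminated holders with dry sterile cotton gauze, roughly 7.5 cm square, leaving it open to settling particles as well as wind.
2. Expose the squares for two days, then freeze them at −20°C.
3. Put each entire square through DNeasy Blood & Tissue, with a one-hour lysis and no beads. Make two 50 µL elutions, letting the first stand for five minutes before spinning.
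4. Use the mammal primers with a human blocker, and add a general vertebrate pair to find taxa they miss. Start from 40 cycles, tune for clean products of the right length, and pool three replicate reactions before sequencing.
5. Report wild taxa per vane apart from domestic animals. Keep adding collectors if the accumulation curve has not flattened, and do not treat missed species as absent.

Support for this choice is still narrow. Collector area and mounting may explain part of the benefit, and interference by paraffin remains unproven. She can check by running equal-sized pieces of both fabrics on neighbouring vanes and allocating extraction kits at random.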